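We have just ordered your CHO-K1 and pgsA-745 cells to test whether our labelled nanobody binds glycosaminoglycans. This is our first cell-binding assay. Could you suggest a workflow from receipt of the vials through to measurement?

Bank both lines first, then compare binding by flow cytometry. On arrival, transfer the vials to liquid nitrogen vapour or thaw promptly at 37 °C. Follow the product sheets, typically F-12K with 10% FBS and 5% CO2, and split at about 80% confluence. Test for mycoplasma and freeze around ten vials each, allowing two weeks or so before assaying.

Detach with 2 to 5 mM EDTA in PBS, because trypsin strips proteoglycans. Incubate 200,000 cells in 100 µL PBS with 1% BSA and nanobody for 45 minutes on ice in the dark, trying threefold dilutions from 1 µM to about 1 nM. Wash twice in cold buffer at 300 g, add a viability dye and promptly collect 10,000 live singlets. Dead cells bind proteins nonspecifically, so that gate matters.

Include unstained cells, an irrelevant nanobody with the same label, and the heparan sulfate antibody 10E4 in each run. The 10E4 histograms should show CHO-K1 positive and pgsA-745 uniformly negative against a secondary-only control. Even a low-passage mutant stock can contain positive cells that take over within weeks, making binding look glycosaminoglycan-independent. If yours is mixed, subclone at 0.5 to 1 cell per well and bank a negative clone. Compare background-subtracted nanobody medians over three separate days.

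Strong CHO-K1 binding with little on pgsA-745 indicates glycosaminoglycan dependence, as the mutant lacks both heparan and chondroitin sulfate. Follow up with heparin competition at 10 to 100 µg/mL, and use heparinase or chondroitinase ABC to identify the class. If neither line stains although 10E4 works, try multimerising the nanobody, since weak monovalent binding can wash away.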